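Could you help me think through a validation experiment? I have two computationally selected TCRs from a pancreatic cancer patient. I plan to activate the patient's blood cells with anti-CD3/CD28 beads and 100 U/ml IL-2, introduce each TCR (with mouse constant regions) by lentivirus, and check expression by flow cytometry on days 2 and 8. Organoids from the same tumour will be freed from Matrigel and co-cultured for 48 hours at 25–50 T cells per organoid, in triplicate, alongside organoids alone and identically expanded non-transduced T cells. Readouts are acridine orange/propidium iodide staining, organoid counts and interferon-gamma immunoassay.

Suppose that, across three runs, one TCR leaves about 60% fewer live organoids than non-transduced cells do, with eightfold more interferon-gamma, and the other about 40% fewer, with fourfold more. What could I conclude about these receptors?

If this result misled me despite clean controls, I would look first at transduction, which the comparison cells never undergo. Could the vector or a part-mouse receptor cause killing by itself? Both populations receive the same beads and IL-2, the main drivers of nonspecific killing. Lentiviral exposure usually adds little after expansion, and mouse constant regions confer no target recognition. They also reduce mispairing with endogenous chains. I doubt these effects could remove 40–60% of organoids and raise interferon-gamma four- to eightfold across three runs.

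I also wonder whether organoids falling apart without Matrigel could mimic killing. That stress is shared across arms, however, and wouldn't explain the extra interferon-gamma.

I would conclude that both TCRs very likely confer recognition and killing of this patient's tumour organoids in vitro. The first gives the stronger response, although I would compare the percentages of mouse-constant-positive cells before calling it the intrinsically better receptor. An irrelevant TCR or HLA blockade would strengthen the case, and I expect either would support it. Claiming that the receptors spare normal tissue, or recognise a particular antigen, would need matched normal cells and antigen testing.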